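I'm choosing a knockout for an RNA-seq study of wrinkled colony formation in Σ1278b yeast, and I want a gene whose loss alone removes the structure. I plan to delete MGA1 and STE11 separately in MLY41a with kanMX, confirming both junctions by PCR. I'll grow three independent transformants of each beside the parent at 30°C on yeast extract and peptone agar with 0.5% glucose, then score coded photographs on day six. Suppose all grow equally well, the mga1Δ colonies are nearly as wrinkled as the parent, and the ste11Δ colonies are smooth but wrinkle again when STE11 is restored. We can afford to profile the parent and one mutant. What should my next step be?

The requirement is a gene whose loss alone removes wrinkling, and there is money for one mutant. On the supposed results, losing MGA1 leaves most of the structure intact, while losing STE11 removes it. MGA1 might matter under other conditions or alongside another deletion, but that would not serve this comparison.

Could the smooth colonies be misleading? A secondary mutation affecting FLO11 could flatten a colony, but three independent transformants with correct junctions make that unlikely, and the return of wrinkles with STE11 is stronger evidence still. The rescue also argues against kanMX disturbing a neighbouring gene. Slow growth could postpone wrinkling beyond day six, but these strains grow equally well, and coded photographs limit wishful scoring. The result also makes mechanistic sense, since Ste11 signals through Ste7 and Kss1 to Ste12 and Tec1, which promote FLO11 expression.

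My more serious thought is that Ste11 also serves the mating pathway and one branch of osmotic signalling. In a MATa haploid, I expect basal pheromone-responsive transcripts to fall whether or not they contribute to structure. The osmotic role matters less, because this medium imposes little osmotic stress and the Sln1 branch remains. These effects limit what I could claim about any one differentially expressed gene, but they do not disqualify the mutant. Building a narrower downstream knockout would mean repeating the validation when the stated requirement has already been met.

Some expression differences will also follow from the architecture itself, since wrinkles change access to oxygen and nutrients. That would be true of any smooth mutant, so it bears on when I harvest and leaves the choice of gene unchanged.

My next step would be RNA-seq of MLY41a against ste11Δ, using the three independent transformants and three separate parent cultures, grown together on the same 0.5% glucose agar at 30°C. As precautions, I would harvest whole colonies of equal age when the parent first clearly wrinkles, and flag mating genes as probable bystanders in the analysis. I am confident this is the right mutant of the two, although the resulting genes will be candidates for causing wrinkling until tested.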